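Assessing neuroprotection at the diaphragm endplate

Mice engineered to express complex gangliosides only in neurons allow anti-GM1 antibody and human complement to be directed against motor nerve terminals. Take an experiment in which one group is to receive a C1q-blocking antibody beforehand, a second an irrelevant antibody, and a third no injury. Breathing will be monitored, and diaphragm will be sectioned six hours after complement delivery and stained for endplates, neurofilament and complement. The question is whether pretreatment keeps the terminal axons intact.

It is natural to measure how much neurofilament signal overlies each endplate. At six hours in this model, however, some terminals may lose their stain while many break into fragments that remain in place and still label. Software measuring signal can miss the protection given by C1q blockade altogether. The best current explanation is that the fragments carry enough signal to read as intact, although a real decline hidden by variable staining, thresholds or small groups is still possible. In either case, scoring shape by eye reveals the difference.

First, fix the criteria before any comparison of treatments, because visual scoring is subjective. A normal terminal has distinct, continuous branches, and an abnormal one has fragmented or absent staining. If uninjured terminals often appear fragmented, put the preparation or criteria right before continuing.

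Second, select endplates from the bungarotoxin image alone, so that terminals with poor or missing neurofilament are fairly sampled. At least 100 per animal is workable, although it has not been shown to outperform other numbers.

Third, classify every selected terminal blind to treatment. The essential point is that brightness never makes a fragmented terminal normal.

Fourth, calculate the primary outcome for each animal:

percentage normal = 100 × normal terminals ÷ (normal + abnormal terminals).

Compare groups using animals, rather than endplates, as the replicates.

Fifth, confirm that the injured groups had similar anti-GM1 exposure, and interpret the scores together with breathing and complement deposition, for which intensity remains the right measure. If these indicate injury, unchanged neurofilament signal is not enough to declare the axons healthy.

The problem is documented for six-hour diaphragm sections in this strain with one software method. Its reach to other times, doses and neurofilament antibodies is unsettled, and can be checked by running the software on terminals classified blind. Signal does detect protection in wild-type mice given anti-GQ1b/GD3, where neurofilament often disappears. For the anti-GM1 experiment described here, score shape.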